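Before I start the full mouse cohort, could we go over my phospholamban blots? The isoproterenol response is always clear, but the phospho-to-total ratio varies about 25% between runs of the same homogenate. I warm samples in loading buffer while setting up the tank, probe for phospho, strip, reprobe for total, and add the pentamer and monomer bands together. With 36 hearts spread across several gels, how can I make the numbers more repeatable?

The warming step is my first suspect. Variable heating changes the pentamer-to-monomer split, and because the two forms can transfer and bind antibody differently, adding them doesn't cancel the error.

Try a timed five minutes at 95°C in buffer with at least 2% SDS and fresh DTT, alongside ten minutes at 70°C. Adopt whichever gives essentially all monomer without losing signal, and load promptly, since pentamers can re-form.

Then tighten the rest:

- Stop stripping, which removes this small protein unevenly. Run duplicate gels for phospho and total, normalizing each to a total protein stain.
- Use 0.2 µm PVDF and a short, fixed transfer with 20% methanol. A second membrane behind the first will reveal blow-through.
- Run a dilution series to find each antibody's linear range, as cardiac phospholamban saturates easily.
- Put a pooled, stimulated reference in two lanes of every gel, normalize to it, and balance treatment groups across gels.
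- Freeze single-use aliquots with phosphatase inhibitors.

Check too that your total antibody tolerates phosphorylation, since some bind less well after stimulation.

Before the cohort, run one basal and one stimulated homogenate on three separate days, aiming for 10 to 15% variation. If it stays higher, see whether phospho or total is drifting, and average two or three independent runs per heart.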